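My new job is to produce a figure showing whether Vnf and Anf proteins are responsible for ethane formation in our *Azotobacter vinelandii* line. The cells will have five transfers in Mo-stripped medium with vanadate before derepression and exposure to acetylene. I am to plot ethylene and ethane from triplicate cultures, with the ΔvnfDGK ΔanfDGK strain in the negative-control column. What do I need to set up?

I need to run mutant and parent side by side, with and without 1 µM Mo, plus cell-free vials, before labelling any column as negative. After this much starvation with vanadate present, the deletion strain produces both gases at roughly the parent's level. An ethane peak therefore cannot, by itself, support the claim about Vnf and Anf proteins.

I will keep the label only if my depleted mutant reads at background beside an active parent. Otherwise, I will plot it as an active strain and make no protein assignment from ethane alone.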